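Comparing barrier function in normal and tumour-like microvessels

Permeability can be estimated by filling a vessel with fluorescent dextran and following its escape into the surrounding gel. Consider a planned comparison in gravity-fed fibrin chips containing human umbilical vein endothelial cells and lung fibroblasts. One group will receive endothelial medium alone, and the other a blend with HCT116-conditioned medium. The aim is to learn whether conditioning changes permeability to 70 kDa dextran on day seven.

Blend one volume of conditioned medium with two of endothelial medium, starting at 48 hours. This yields vessels roughly 50% wider than controls that still admit tracer. The familiar 1:1 blend, or anything stronger, gives extreme shapes and inconsistent perfusion, though how often has not been quantified. A vessel that does not fill yields no permeability value. Maximising αvβ3 in plates leads to the same difficulty, because the signal continues upward with dose. Confirm day-seven filling in a few chips, and make the comparison at one-third if those networks are both widened and reliably perfused.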